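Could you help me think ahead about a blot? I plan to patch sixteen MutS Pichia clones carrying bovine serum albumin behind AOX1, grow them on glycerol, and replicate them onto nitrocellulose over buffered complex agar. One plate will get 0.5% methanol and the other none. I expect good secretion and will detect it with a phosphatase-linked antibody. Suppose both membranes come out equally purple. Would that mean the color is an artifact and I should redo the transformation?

No, those could be excellent clones. A strong AOX1-driven secretor can stain as darkly with no added methanol as with 1%. Dense patches of an albumin-secreting GS115 MutS strain do this on buffered complex agar, and your setup is close to that. Two purple membranes cannot separate product from background, because both may carry product.

Here is what I would do.

1. Patch an empty-vector transformant of your host onto every membrane as the negative control.
2. Seal the methanol-free plate and incubate it away from methanol vapor.
3. Wash off the cells, stain the membranes together, and photograph them early and late.
4. Count only color darker than the empty-vector patch, since host phosphatases give a faint stain with longer development.

If the empty-vector patch is dark too, fix the assay background before judging any clone. If it is pale and your clones are dark on both plates, omitting methanol has failed as a control. Keep those clones and confirm albumin in their supernatants by Western blot.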